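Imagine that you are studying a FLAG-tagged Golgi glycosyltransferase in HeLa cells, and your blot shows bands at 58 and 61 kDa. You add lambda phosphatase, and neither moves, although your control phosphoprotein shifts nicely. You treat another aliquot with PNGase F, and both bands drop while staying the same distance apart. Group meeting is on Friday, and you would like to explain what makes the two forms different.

Before you announce proteolysis, put both enzymes in the same tube. A glycoprotein doublet can survive each one and collapse with the two together. Perhaps the glycans hide the shift, or perhaps glycans or folding keep the phosphatase out. Your control proves activity and excludes neither possibility.

Denature one sample, counter the SDS with nonionic detergent, and divide it into mock, phosphatase, PNGase F, and double reactions. Deglycosylate first, then add phosphatase with its manganese. Match all buffers and incubations, include protease inhibitors, and leave out phosphatase inhibitors.

Now, which lanes matter? Put PNGase F alone beside the double digest, and watch the gap. If it closes, phosphorylation probably explains your doublet. Make sure that the single band holds about as much signal as the original two, and that inactivated phosphatase leaves the pair intact. If the gap survives complete digestion, pursue cleavage, O-glycans, or alternative initiation, remembering that resistant phosphate is possible.

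The evidence for this effect is narrow, and we don't know how common it is. Those four lanes let you check your own protein.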